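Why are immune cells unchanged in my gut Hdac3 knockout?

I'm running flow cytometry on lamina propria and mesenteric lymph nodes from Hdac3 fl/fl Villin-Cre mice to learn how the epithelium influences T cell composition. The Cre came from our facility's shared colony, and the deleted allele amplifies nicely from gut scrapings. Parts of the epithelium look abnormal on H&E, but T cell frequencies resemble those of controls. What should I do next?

Most people would add mice or enlarge the antibody panel. Neither fixes incomplete deletion, which your PCR cannot exclude. Unrecombined crypts keep releasing normal signals and may sustain normal immune populations.

Find out exactly which Villin-Cre you were given. Lsd1 illustrates why: the constitutive Robine line, Tg(Vil1-cre)20Syr, can leave up to about two-fifths of the epithelium intact in mice that seem fine, while JAX 021504 removes the protein throughout and produces underweight mice with diarrhea. Masking is the likely explanation, but labs' experiences are mixed and floxed alleles differ, so test yours.

Take several knockouts and stain rolled duodenum, jejunum, ileum and colon for HDAC3. The stroma should stay positive. For each mouse and region, divide the number of positive crypts by the number examined. You want almost none, since nobody has defined a safe level.

If you keep finding patches, rebreed with another driver, such as 021504, and validate it before building a cohort. Recount at harvest too. With patchy deletion, your flow data describe only partial loss.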